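Block N-type calcium channels in a dendrite, watch calcium rise, and you might hastily conclude that they admit none. They do admit it, but they also activate potassium channels that end the voltage spike. Blocking them widens the spike, letting more calcium in elsewhere.

Now take bacteria given aminooxyacetate to stop sulfide production. They can release more of the gas, probably because the drug also hits related enzymes that consume it. Both experiments read two effects as though they were one.

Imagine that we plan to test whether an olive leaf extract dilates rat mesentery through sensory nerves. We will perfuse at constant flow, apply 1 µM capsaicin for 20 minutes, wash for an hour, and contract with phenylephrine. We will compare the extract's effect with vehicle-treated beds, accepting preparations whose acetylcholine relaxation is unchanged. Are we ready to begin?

Again we are subtracting under one drug, and anything coupled to its target enters the difference. For the calcium channel, read sensory nerves, and for the potassium channel, read endothelial nitric oxide, NO. Our earlier bystanders opposed the signal. This one supports it, so an extract acting through NO would look convincingly neural.

You have to know that capsaicin releases the peptide CGRP, and that within an hour this all but silences stimulated NO production. Prostanoids step in, and acetylcholine relaxation looks normal.

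So amend the plan. In companion beds, remove prostanoids with 10 µM indomethacin, disable hyperpolarization with 70 mM KCl, and test 100 nM acetylcholine. Then run your extract comparison at matched tone under indomethacin and 100 µM nitro-L-arginine, allowing at least 45 minutes. A difference that persists there supports nerves.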